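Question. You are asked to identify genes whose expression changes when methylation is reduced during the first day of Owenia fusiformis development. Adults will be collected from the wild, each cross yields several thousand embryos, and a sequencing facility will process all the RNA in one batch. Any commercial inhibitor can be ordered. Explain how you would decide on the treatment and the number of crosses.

Model answer. Both decisions require knowing how a drug acts in this animal, whereas catalogue potency describes other systems. Performance elsewhere is a poor guide to either safety or effect size, sometimes even among relatives. Ordering the strongest mammalian inhibitor could thus produce a list of genes that reflects dying embryos. Assuming that methylation will halve could leave too few crosses to confirm a real but slight decline.

The cytidine analogs illustrate both dangers. Owenia cannot complete its first division in decitabine, and 5-azacytidine disrupts it with no demonstrable demethylation. Zebularine, the best of the three, lowers methylation by around 4% at 50 µM.

I would therefore screen compounds together, including zebularine at 10, 25, 50 and 100 µM and GSK-3484862 at about 5 µM. The latter demethylates anemone embryos strongly without visible harm, although its value in annelids is unknown. For three or more crosses, I would use shallow enzymatic methyl sequencing with conversion controls to find the fraction of CpG calls that are methylated, subtracting each treated value from its solvent control.

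I would choose the lowest dose with a reproducible loss and preserved gastrulation and body plan. With mean loss d and standard deviation of paired differences s, I would then set up about 8(s/d)² + 2 crosses for 80% power.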